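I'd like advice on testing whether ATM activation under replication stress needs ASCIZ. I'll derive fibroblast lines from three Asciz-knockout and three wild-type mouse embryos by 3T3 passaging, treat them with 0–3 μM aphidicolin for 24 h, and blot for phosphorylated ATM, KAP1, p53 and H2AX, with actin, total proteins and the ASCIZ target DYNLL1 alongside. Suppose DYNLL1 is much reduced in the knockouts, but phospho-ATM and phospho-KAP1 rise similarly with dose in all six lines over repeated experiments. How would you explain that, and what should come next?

Let's draw two arrows. One runs from ASCIZ to DYNLL1, and the fall in DYNLL1 tells us that the knockout has removed ASCIZ function. The other runs from aphidicolin through stalled forks to ATM and KAP1, and that one looks intact.

Could 3T3 passaging have repaired a defect in the second arrow? It does select for mutations, usually loss of p53 or ARF, so we should be wary of the p53 blot. But those changes act downstream of ATM or alongside it. They let cells keep dividing despite damage signals, and offer no obvious way to replace a missing ATM cofactor. To fool us, three independent knockout lines would each need a bypass that restored both phosphorylations to wild-type levels across the dose range. Since selection tends to favour weaker checkpoints, that is very unlikely.

We might also ask whether we are really watching ATM, because aphidicolin activates ATR, and related kinases share substrates. That matters for H2AX and p53. However, KAP1 serine 824 is largely an ATM site, and ATM phosphorylation rises with it. Another kinase would have to mimic both responses just in the knockouts. Likewise, breaks formed over 24 hours may supply much of the stimulus, but that is part of how replication stress activates ATM, and matching responses at low doses argue against saturation hiding a defect.

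So we conclude that ASCIZ is needed for normal DYNLL1 expression but is dispensable for aphidicolin-induced ATM activation in these fibroblasts. Next, we quantify phosphorylated against total protein and add an ATM inhibitor to confirm the source of the KAP1 signal. We can then test the breadth of the result with a short time course, hydroxyurea and early-passage cells. There is no reason to hunt for suppressor mutations before reporting it.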